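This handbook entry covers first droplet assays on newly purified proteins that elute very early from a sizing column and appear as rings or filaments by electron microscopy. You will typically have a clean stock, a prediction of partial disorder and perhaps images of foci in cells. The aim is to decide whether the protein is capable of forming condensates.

1. Plan to dissociate the protein before crowding it. Intact assemblies can hide their flexible regions and clump, giving a false negative. Skip this procedure if assembly itself drives condensation.
2. Measure light scattering and circular dichroism at increasing urea concentrations. Take the lowest that removes the assemblies, because excess urea suppresses droplets. Stop if the core unfolds first.
3. Put the protein into buffered urea first, so that the crowder encounters free subunits.
4. Add crowder and salt while maintaining the chosen urea level, because dilution permits reassembly. For premix volume fraction f, the added solution needs (final urea − f × premix urea)/(1 − f). Try final concentrations of 3 M urea, 100 mM NaCl and 10% PEG 8000. These derive from one protein, so your titration takes priority.
5. Image after fifteen minutes, alongside controls lacking urea, PEG and salt, or all three. Turbidity cannot distinguish clumps from droplets.
6. Test an assembly-defective mutant without urea. Its droplets argue against a denaturation artefact.
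7. Check fusion or photobleaching recovery, since round bodies can be gels.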